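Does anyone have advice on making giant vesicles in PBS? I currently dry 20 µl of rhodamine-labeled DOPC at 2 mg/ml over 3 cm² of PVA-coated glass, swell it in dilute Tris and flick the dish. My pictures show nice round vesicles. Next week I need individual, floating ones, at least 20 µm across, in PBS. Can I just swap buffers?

Your nice pictures arise because lipid in dilute buffer swells into separate spheres that a flick dislodges. In PBS it grows into crowded domes anchored to the PVA, and flicking brings them off in tight bunches. You need to change both the loading and the harvest.

First, use about a tenth of your present lipid. Aim for 1.3 µg/cm², which for you means about 4 µl at 1 mg/ml, spread uniformly. Vacuum dry it for two hours or more, then give it an hour in 1 ml of PBS.

Second, stop flicking. Hold a pipette just above the surface and slowly draw up and expel 200 µl to lift the vesicles off. Collect them with a cut tip, and image on glass treated with 3 mg/ml beta-casein for five minutes so they don't burst.

Nobody should promise you a yield, since the support for this loading is qualitative. If you see bunches of touching rings after transfer, cut the lipid further. Don't sonicate them, as even seconds leave smaller vesicles with tubules inside.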